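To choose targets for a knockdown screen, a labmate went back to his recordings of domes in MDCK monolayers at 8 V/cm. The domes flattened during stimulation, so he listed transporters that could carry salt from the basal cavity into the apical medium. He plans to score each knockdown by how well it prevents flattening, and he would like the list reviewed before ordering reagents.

Hold the order, because this screen may select migration genes. The field sets the monolayer crawling, which can empty domes, probably through their rims, even while transport fills them. Establish the direction first. Titrate the PI3K inhibitor LY294002, starting near 25 µM, until migration stalls without reversing. Measure motion around every dome and keep those below a cutoff set from shams, blind to volume. Compare their baseline-normalized volumes with drug-treated shams. Expect inflation, though the evidence comes from one line and one inhibitor. If it appears, redesign the screen around reduced filling.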